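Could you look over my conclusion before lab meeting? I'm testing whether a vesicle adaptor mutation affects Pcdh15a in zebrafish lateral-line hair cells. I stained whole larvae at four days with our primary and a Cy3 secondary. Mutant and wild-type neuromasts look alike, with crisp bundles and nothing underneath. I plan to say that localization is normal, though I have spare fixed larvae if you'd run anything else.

Use the spares first. Your wild-type cell bodies are blank, so mutants could have lost that pool unnoticed while still supplying their bundles.

Replace Cy3 with biotinylated secondary (1:250, overnight, 4°C), followed by preformed avidin-biotin-peroxidase complex (1:100 each, without azide, 25 minutes) and fluorescent tyramide (1:50, about 20 minutes), washing between reagents. Get wild-type cell bodies visible before the reaction plateaus, then match conditions across genotypes. Verify specificity with Pcdh15a-deficient larvae and by omitting the primary. Keep Cy3 for bundles, and avoid quoting fold changes from the nonlinear amplified signal.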